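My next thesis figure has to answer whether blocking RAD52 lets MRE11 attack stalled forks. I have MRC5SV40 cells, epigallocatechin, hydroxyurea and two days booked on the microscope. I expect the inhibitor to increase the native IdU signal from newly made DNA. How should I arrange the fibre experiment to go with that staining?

The obvious first move is to label, stall, spread and look for shorter tracts. Here that would show no significant shortening despite the extra single-stranded DNA, and I might wrongly write "protected". The S1 nuclease protocol does show shortening in these cells.

So each treatment gets a direct spread, an enzyme-free mock and a digest, collected within four hours of adding hydroxyurea, before breaks accumulate. The mock tells me whether handling alone produces the difference.

I'll follow the recipe unchanged. Cells get 5–10 minutes in 0.5% Triton X-100, 300 mM sucrose, 100 mM NaCl, 3 mM MgCl₂ and 10 mM MOPS pH 7. I wash with PBS, then pH 4.6 buffer containing 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol. Digestion in that buffer takes 30 minutes at 37°C with 20 U/mL S1. After washes in buffer and 0.1% BSA/PBS, I scrape, pellet and spread.

For MRE11 dependence I'll add cultures with 50 µM mirin. Mirin itself shortens conventional tracts in these inhibited cells, so I'll score rescue in the digested samples.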